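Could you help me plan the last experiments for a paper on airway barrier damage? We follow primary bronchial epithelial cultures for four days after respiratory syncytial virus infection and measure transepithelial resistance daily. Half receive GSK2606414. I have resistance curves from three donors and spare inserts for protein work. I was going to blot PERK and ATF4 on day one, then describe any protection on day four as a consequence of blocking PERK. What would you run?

Spend those inserts on blotting PERK, phospho-IRE1α and total IRE1α every day you measure resistance. In Zika-infected A549 cells, this inhibitor can partly lower IRE1α phosphorylation after a first day that looks selective. Evidence beyond that setting is lacking here, so measure the direction and timing in yours.

Include mock, infected and thapsigargin-treated cultures, each with and without drug, plus a loading control. Read PERK inhibition from loss of its slower band. Use ATF4 or spliced XBP1 only when infected vehicle cultures show them, since both can fade while the sensors stay phosphorylated.

For each day, divide phospho-IRE1α by total to get R, and calculate percent inhibition as 100 × (1 − R with drug / R with vehicle). Test log ratios paired by donor, and examine totals separately.

If IRE1α changes, titrate on an affected day and read both sensors. Should no dose separate them, report both effects and repeat the resistance measurement with PERK depletion or an unrelated inhibitor. Your day-four claim is strongest if PERK is blocked and IRE1α is unchanged on day four itself.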